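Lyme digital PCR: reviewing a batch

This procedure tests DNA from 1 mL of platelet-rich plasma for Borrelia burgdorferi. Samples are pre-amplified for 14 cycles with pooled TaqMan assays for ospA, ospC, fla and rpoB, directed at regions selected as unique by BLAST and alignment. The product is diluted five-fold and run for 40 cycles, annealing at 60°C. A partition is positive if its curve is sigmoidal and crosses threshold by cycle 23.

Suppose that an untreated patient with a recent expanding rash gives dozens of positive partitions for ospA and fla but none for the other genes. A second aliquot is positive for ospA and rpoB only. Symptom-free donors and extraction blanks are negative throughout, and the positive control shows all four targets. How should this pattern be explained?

I first need to know what dozens of partitions represent. Fourteen cycles can turn one molecule into about 16,000 copies, and if roughly a few tenths of a percent reach the partitions, that gives dozens. Each positive gene could therefore descend from just one or two molecules. The genes need not travel together, because ospA and ospC lie on different plasmids, and shearing separates the chromosomal fla and rpoB. At an average of one recovered copy per target, each would be missed about 37% of the time.

If calling this Borrelia proved wrong, what would my controls have missed? The assays might recognise other DNA, amplified into a convincing signal. Human DNA is a poor candidate, since the donors supply it too and stay negative. A microbe peculiar to this patient would escape that check, but it would have to satisfy both primers and a probe for three separately selected genes. A relapsing fever Borrelia might conceivably do so for fla or rpoB, but it lacks ospA, which appeared twice. I consider cross-reaction unlikely.

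A stray amplicon entering before pre-amplification could also miss the blanks and look like a single true molecule. However, it would have to deliver three different targets across both of this patient's aliquots while sparing every donor and blank. That is much less plausible than infection in someone untreated with an expanding rash.

I would read this as genuine B. burgdorferi DNA near the detection limit, with chance deciding which targets entered each pre-amplification. The absence of ospC fits the same sampling, although its strain variability could contribute. I would report the sample as positive at a low level, without treating the partition counts as bacterial numbers or the missing genes as absent from the organism.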